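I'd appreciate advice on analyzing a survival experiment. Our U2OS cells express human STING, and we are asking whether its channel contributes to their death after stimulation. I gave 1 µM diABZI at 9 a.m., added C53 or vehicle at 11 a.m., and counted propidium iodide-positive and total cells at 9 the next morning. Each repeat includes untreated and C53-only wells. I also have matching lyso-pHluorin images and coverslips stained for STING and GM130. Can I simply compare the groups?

Compare the dead-cell fraction with diABZI plus C53 directly against diABZI plus vehicle, pairing the conditions within each independent repeat. Your design supports the usual reading.

That comparison becomes ambiguous when C53 precedes or accompanies the agonist, because STING can then stall before the Golgi while continuing to activate TBK1. Your cells had two hours with agonist alone, and Golgi arrival takes about one hour in this setting. The drug came too late to prevent it. Experience with C53 and trafficking is uneven across labs, so confirm the localization on the coverslips you already have.

Divide positive cells by total cells in each well. Subtract the untreated value from the diABZI value, and the C53-only value from the combined-treatment value. Report the difference between those increases with a confidence interval. Use the lyso-pHluorin images to confirm reduced vesicle deacidification.

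Although LC3 lipidation has saturated by two hours, death can still be prevented then. Protection would therefore support a role for the channel, with the ordinary caution that C53 could have other actions.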